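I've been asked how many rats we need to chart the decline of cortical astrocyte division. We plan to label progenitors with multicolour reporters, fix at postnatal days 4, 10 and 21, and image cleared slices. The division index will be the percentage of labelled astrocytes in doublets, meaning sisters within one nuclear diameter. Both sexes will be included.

Before calculating power, I notice that we would be reading a rate from the number of things occupying a temporary state. That number depends on how long each stays, so groups with different departure rates can't be compared on arrivals alone.

I remember this from microglia exposed to amyloid beta. Cytochrome c leaking from their mitochondria probably leaves the cytosol in shed vesicles, faster in some lines, so cytosolic levels can rank the damage backwards.

Our pairs arrive by division and depart by moving apart. If older sisters move less, I'll overestimate late division, and extra rats will only make the wrong estimate more precise.

In mouse cortex, about 20% of labelled astrocytes sit in doublets at days 4, 7 and 21 alike, although division almost stops. Later sisters separate less, and many apparently stay together, so doublets don't reliably mark recent division. For rats this is only my suspicion. I'll pilot each age with Ki67 staining and EdU given 24 or 48 hours before fixation, measuring distances between EdU-positive sisters. Persistent doublets despite falling proliferation would disqualify the index. I'll calculate group sizes from the between-animal variation in EdU labelling.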